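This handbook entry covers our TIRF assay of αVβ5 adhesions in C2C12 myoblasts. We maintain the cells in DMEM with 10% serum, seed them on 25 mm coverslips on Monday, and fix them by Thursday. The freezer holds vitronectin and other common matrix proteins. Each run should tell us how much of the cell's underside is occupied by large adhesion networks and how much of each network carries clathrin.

Use fibrillar collagen I, which gives networks in one to three days. Vitronectin is the natural ligand, but it needs about ten days, well beyond Thursday.

1. Chill the coverslips and reagents so that the collagen does not set early.
2. On ice, combine 400 µL of rat-tail collagen I (3–4 mg/mL), 50 µL of 10× DMEM and 50 µL of 10× reconstitution buffer, giving about 26 mM sodium bicarbonate and 20 mM HEPES. Confirm a pH near 7.4, which allows fibrils to form. Dilute acidic coatings may not behave similarly.
3. Spin at 9,000 g for 3 minutes at 4 °C to clear bubbles and debris.
4. Spread a very thin film with a pipette tip, since TIRF reaches only about 100–200 nm.
5. Rest the coverslips on ice for 5 minutes, then polymerize for 30 minutes at 37 °C in 5% CO₂.
6. Keep the film wet, seed in 10% serum, and fix after 48–72 hours. Serum-free cultures may respond differently.
7. Stain αV, stonin1, clathrin and paxillin or vinculin. We use αV because good mouse β5 antibodies are scarce.
8. Outline interconnected regions positive for αV and stonin1 and negative for paxillin or vinculin, since integrin alone also marks focal adhesions. Exclude retraction fibers and isolated plaques, then divide network area by cell footprint.
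9. Calculate coverage as clathrin-positive area inside the outline divided by network area. Expect most of the network to lack clathrin, which is why clathrin cannot define its boundary.
10. Include Matrigel, which should suppress networks while sparing coated pits, and β5 depletion, which should make stonin1 diffuse.
11. On your first run, score the fraction of cells with networks on collagen and vitronectin at 24, 48 and 72 hours. Collagen's advantage has not been quantified side by side, and its mechanism is unknown.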